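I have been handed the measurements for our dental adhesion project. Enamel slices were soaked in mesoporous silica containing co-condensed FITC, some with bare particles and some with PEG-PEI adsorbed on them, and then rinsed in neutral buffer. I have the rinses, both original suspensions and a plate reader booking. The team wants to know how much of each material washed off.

A faint rinse would look like good adhesion, but PEG-PEI itself can weaken this fluorescence about 5- to 20-fold, whatever its positive charge suggests. That range is thinly supported, so I will measure (coated − blank)/(bare − blank) at equal silica concentration and gain.

For actual amounts, I need the dye out of the silica. I will dilute each original suspension in rinse buffer as its own standards, then rock everything overnight in 1 M NaOH. Exciting at 490 nm and reading at 520 nm, I can use (signal − blank)/slope separately for each material.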